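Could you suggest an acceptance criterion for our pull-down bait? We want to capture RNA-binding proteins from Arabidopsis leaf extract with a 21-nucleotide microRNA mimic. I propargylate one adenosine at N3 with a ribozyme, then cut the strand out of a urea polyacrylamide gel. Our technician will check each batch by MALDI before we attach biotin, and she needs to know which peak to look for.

Have her look for the parent mass plus 28 Da. Requiring the usual +38 would fail good bait, and so would requiring +56. During gel purification, the modified adenine takes up water, opens and then deformylates, ending as an aminoimidazole with its alkyne intact.

Spot the starting strand, a pre-gel aliquot and the finished bait side by side, expecting shifts of 0, +38 and +28 Da. Then click a little bait to biotin azide with copper and confirm a gel shift. The conversion rate is unknown, so check all three product masses if you change the cleanup.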